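Whatever covers a probe's binding site can make an abundant target seem rare. Amyloid-beta, for instance, can form plentiful fibrils in the presence of an amphipol polymer while the dye thioflavin T stays dim. The polymer possibly coats the fibrils, and the result mimics a real block to aggregation.

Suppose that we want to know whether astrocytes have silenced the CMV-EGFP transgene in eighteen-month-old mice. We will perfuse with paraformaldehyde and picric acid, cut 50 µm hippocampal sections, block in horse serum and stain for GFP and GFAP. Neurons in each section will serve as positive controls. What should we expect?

Dimness is again being read as a biological shutdown, in a sample where access may be restricted. Anti-GFP corresponds to the dye, and fixation probably to the polymer. Expect faint astrocytes whether or not they are silenced. In this preparation neurons can stain well while expressing astrocytes do not, so they are an inadequate control. Test detection before reporting silencing.

1. Set aside neighbouring sections from each brain, and from transgene-negative mice.
2. Before blocking, hold half at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) plus 50 mM glycine.
3. Stain heated and unheated sections together, and image at fixed settings.
4. If astrocytes gain signal and negative tissue does not, score silencing only in heated sections.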